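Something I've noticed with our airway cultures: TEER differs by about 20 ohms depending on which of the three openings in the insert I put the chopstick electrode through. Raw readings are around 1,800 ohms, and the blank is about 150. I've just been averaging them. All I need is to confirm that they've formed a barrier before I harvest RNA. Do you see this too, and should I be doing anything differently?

That spread is normal, and averaging the three readings is the right thing to do. Twenty ohms in 1,800 is about 1%, which small differences in chopstick position and depth easily produce.

After subtracting the blank you have about 1,650 ohms. Multiply by membrane area for reporting, which gives about 545 Ω·cm² for a 6.5 mm insert or 1,850 Ω·cm² for a 12 mm one. Either indicates a good airway barrier, so go ahead and harvest your RNA.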